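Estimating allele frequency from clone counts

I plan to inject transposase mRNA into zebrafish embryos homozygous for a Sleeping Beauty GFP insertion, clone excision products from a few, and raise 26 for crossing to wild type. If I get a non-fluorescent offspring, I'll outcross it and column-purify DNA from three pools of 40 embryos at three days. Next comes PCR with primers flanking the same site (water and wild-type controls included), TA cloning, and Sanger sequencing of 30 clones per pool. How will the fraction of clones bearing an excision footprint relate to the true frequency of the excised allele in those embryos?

The true frequency follows from the crosses. Every offspring of a homozygous founder inherits a chromosome that carried the insertion, so a non-fluorescent one most likely has an excised allele opposite a wild-type allele. Having inherited it through a gamete, that fish is not mosaic. Outcrossing to wild type makes half its embryos heterozygous, so the excised allele represents 25% of the copies in a pool.

Stray DNA deserves consideration because excision products from this very site will have been amplified and cloned earlier, and their footprints could be identical to the inherited one. However, each pool supplies abundant amplifiable template. A typical 50 ng input holds roughly 30,000 copies of the locus, so shifting the fraction appreciably would take thousands of contaminating molecules. Carryover on that scale would ordinarily give a band in the water control, and sporadic contamination would be unlikely to affect three pools alike. Trace contamination matters when excision products are the only short templates present, but here it must compete with every chromosome in the sample.

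Unequal recovery is the other candidate. The usual Sleeping Beauty footprint adds only about five base pairs to the wild-type sequence, so both alleles should amplify and clone almost equally. Heteroduplexes formed late in PCR may yield a few mixed reads, but are unlikely to favour either allele strongly. A deletion removing a primer site, or a silenced insertion mistaken for an excision, would give essentially no footprint clones and so be conspicuous.

The clone fraction should therefore be an approximately unbiased estimate of the allele frequency: about 25%, or seven to eight of 30 clones per pool. Roughly 3 to 13 per pool, or 15% to 35% across all 90 clones, would be ordinary sampling variation. The proportion of carrier embryos is twice the allele frequency, about 50%.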